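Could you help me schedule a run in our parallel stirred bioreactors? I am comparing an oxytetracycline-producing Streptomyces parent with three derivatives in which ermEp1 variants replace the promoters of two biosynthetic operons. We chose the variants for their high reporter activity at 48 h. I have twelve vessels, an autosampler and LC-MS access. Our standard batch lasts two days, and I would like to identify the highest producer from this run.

Reserve the vessels for at least four days, with the option to extend. Your reporter values establish strength at one moment, leaving timing and operon balance unknown. Strong ermEp1 variants can start production about half a day later than native promoters and sustain it days longer, so a two-day batch could pick the wrong strain. That estimate has a slim basis, and your run must establish it for this host.

1. Assign three vessels to each strain. Sample every 12 h, plus at 15, 18, 21 and 27 h, for dry biomass, oxytetracycline and related products.

2. Give onset as the window from the last negative to the first positive sample. After 96 h, stop each strain only once its titer has stopped increasing.

3. Follow native and replacement promoter reporters in matching cultures on that schedule. Compute (sample activity − promoterless activity) / dry biomass, and check both operons' RNA in the vessels.

4. Choose by titer at each strain's best harvest. Follow up with single replacements and a strong promoter paired with a native-strength one, since boosting both operons can lower yield.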